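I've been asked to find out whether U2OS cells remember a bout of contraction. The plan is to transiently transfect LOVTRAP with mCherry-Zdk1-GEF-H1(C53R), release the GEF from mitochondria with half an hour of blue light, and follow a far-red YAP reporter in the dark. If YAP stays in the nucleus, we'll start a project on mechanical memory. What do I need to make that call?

Lingering YAP suggests memory only if the stimulus has ended, and darkness doesn't guarantee that. I'll use the NTOM20-CCL-moxBFP-CCL-LOV2 anchor, since plain TOM20-LOV2 anecdotally clumps and takes cargo back poorly. Even then, after this much light, GEF-H1 will return to mitochondria in only about half my cells. The rest could mimic memory simply by staying stimulated. So I'll first check each cell for cytosolic mCherry falling toward baseline and mitochondrial signal returning. I'll judge YAP persistence only in those that pass, and report how many I excluded.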